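How much of a measurement belongs to the thing it is named for? My reading offers two warnings.

Ordinary qPCR finds a supposedly tissue-restricted transgene in several thymus cell types of one mouse line. Possibly it is also counting RNA from the opposite strand, which yields the same PCR product but no antigen. Copying each strand separately should tell.

A sludge test scores all dissolved carbon that disappears as biodegraded. Yet a polymer's carbon can vanish uneaten, probably because fragments stick to sludge or glass. Oxygen uptake gives a more specific account of what the microbes consume.

Both assays pool several possible sources and hand the sum to one.

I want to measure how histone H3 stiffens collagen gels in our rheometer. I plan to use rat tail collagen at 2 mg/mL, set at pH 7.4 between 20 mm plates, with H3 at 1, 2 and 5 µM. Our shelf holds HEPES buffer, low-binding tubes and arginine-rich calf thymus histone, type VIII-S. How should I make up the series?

Weighing out a fraction is another pooled measurement, because the balance responds to everything that survived purification. Here the other histones would be counted as H3, much as noncoding RNA might be counted as message or stuck carbon as food. If H3 were a tenth of the mass, every stated dose would be ten times too high.

A better measurement won't fully rescue me, however. Those other proteins would still enter the gel and might affect collagen themselves.

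The particular fact I need is that LC-MS/MS finds mainly H4 and H2 variants in type VIII-S, and little H3, although lot variation is unknown. So I'll make the series from recombinant H3, at 15.3, 30.6 and 76.5 mg/L. If I include the shelf powder for comparison, I'll verify it by LC-MS/MS and quantitative immunoblot, dose it in mg/L and record it as mixed core histones with its lot number.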